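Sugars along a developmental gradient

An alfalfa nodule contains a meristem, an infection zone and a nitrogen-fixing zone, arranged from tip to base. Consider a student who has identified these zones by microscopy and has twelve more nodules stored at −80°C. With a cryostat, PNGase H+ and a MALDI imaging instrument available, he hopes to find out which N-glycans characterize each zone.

Although cryosectioning is quickest, unfixed nodule sections may produce no identifiable N-glycans, perhaps through protein loss or poor enzyme access. The default is therefore 24 hours in 10% formalin, followed by paraffin embedding. Prior freezing is acceptable.

Dewaxed, rehydrated sections undergo antigen retrieval by steaming in citraconic buffer near pH 3 for 30 minutes. They are then dried immediately, since the conventional water exchange would remove the acidity that PNGase H+ needs.

Support for this practice is limited and varies among laboratories, so the student should first confirm signal from one nodule.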